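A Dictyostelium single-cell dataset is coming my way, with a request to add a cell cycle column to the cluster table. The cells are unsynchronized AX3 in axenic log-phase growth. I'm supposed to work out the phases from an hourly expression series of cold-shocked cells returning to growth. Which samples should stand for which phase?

My instinct is to use the first division for M/S because synchrony is best there, but it can fit unsynchronized cells badly. Their cytokinesis markers are overrepresented among genes peaking at 5–7 h, approaching the second division, and their growth markers among those peaking near 3 h. Those windows are serviceable, though not demonstrably optimal. I'll overlay the markers on division counts for the entire series, then check assignments against independently staged PCNA reporter cells. I'm starting with 5–7 h for late G2/M/S and 3 h for growth.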